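Dear student,

A sample goes on changing until something stops its chemistry. In drug metabolism work, a fragile metabolite can vanish during lengthy plasma preparation, probably by decaying into another expected metabolite. The radioactive label survives, so recovery looks excellent while the profile misleads.

Similarly, a shortened protein can be destroyed during hours of cold incubation in cell extract, possibly by the proteasome, the cell's protein shredder. It then seems unable to bind its partner. Both measurements describe what survived the wait.

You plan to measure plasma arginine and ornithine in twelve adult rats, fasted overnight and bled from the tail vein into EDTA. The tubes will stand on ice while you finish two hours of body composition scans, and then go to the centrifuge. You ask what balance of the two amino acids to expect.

Your blood, like that extract, will sit cold with its enzymes intact. Arginine corresponds to the fragile metabolite, and ornithine to its innocent-looking product. I would suspect too little arginine and too much ornithine, which you might mistake for rat physiology.

In mouse blood, two hours on ice can leave arginine below 20 µM and ornithine above 150 µM despite a clean draw, probably through arginase. Rats may differ in speed. So spin each tube immediately, quick-freeze the plasma and store it at −80°C. If the scans make that impossible, first split blood from several rats and compare immediate separation with your longest hold.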